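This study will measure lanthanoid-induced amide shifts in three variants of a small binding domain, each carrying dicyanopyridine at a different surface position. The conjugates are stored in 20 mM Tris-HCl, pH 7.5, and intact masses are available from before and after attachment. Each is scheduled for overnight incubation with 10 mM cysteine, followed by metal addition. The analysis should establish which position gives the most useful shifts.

A ranking made on this schedule could reject good positions simply because their tags were unfinished. Dilute cysteine is likely to leave both nitriles untouched without salt, and to convert just one with it. We will therefore use 0.5 M cysteine together with 300 mM NaCl, in 50 mM Tris-HCl and 10 mM TCEP, pH 7.5, for 30 minutes at 25 °C. Only variants weighing 335 Da more than their untagged forms will be ranked. Because the salt effect is sparsely documented, we will verify each variant separately, checking both concentrations first whenever conversion falls short.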